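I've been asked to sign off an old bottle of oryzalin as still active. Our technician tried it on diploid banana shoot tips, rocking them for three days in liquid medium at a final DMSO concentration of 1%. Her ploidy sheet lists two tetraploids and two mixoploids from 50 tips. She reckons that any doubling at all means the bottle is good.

Could a dead bottle give the same sheet? Possibly, since agitated liquid and solvent can yield a few polyploids by themselves. The evidence is limited, and I have no figure for banana.

I'll split a new batch of tips evenly between this bottle and plain DMSO, handle them identically, and allow for about 60 survivors each. Both sets need cytometry, one shoot per tip, because counting live controls reveals nothing about doubling. I'll sign if treated yield minus control yield has a confidence interval above zero. Today I can neither pass nor fail it.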